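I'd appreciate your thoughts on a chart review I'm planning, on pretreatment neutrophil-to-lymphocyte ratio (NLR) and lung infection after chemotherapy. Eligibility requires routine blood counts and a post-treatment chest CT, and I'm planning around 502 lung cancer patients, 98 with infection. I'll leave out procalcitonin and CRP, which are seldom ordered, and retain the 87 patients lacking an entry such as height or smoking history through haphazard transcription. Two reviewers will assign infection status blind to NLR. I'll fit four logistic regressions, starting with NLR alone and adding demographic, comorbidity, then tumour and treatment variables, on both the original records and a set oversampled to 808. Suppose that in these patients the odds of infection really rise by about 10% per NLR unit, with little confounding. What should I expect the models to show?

My first question is whether the 87 incomplete records could distort the association. That would require the gaps to be systematically related to the patients' clinical picture, and haphazard transcription gives me little reason to expect it. Models needing those entries will either use imputed values or drop to as few as 415 patients, with roughly 81 infections. That widens intervals by about 10%, and with little confounding, imperfect handling of height or smoking should barely move the NLR coefficient.

Next I wonder about oversampling, since 808 presumably means expanding the 98 infections to match the 404 other patients. Sampling on outcome shifts the logistic intercept, here by about 1.4, while leaving the slope approximately intact. Synthetic interpolation could nudge the slope, but should not erase or reverse it. The added rows contain no new patients, however, so ordinary confidence intervals would be roughly a third too narrow.

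I would therefore expect an odds ratio near 1.10 per NLR unit in the crude model, staying much the same through all three adjustments and in both datasets. That corresponds to about 1.6 for a five-unit difference. Precision depends on the spread of NLR: with a standard deviation around three, I get a rough 95% interval of 1.03 to 1.18 in the original records, somewhat wider and possibly borderline after full adjustment. I would take intervals, p-values and absolute risks from the original records, since the oversampled fits will look more certain without providing independent confirmation.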